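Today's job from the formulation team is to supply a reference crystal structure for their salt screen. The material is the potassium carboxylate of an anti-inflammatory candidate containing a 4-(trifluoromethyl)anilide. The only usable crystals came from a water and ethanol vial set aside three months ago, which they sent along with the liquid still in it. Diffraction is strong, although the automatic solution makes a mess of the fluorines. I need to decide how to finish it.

I should verify the group before splitting any fluorines. Months in wet solvent may have turned this CF₃, para to NH, into COOH, and a restrained disorder model could conceal that. The precedent is slim, but checking is cheap. I will refine without the terminal atoms and look for a flat carboxyl group, with two peaks about 123° apart, instead of three peaks or a ring. I will also submit liquor and rinsed crystals for high-resolution negative electrospray. Crystals lighter by 23.998 Da would be a different compound, unusable as their reference.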